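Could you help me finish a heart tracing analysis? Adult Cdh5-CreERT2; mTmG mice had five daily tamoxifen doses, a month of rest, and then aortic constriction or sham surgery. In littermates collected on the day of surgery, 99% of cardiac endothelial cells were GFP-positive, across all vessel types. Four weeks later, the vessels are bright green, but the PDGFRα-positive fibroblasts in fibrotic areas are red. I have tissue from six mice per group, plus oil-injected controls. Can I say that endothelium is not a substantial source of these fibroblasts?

Go ahead with mTmG and the usual count, and draw that conclusion if the numbers match your impression. A missing fate is misleading when limited Cre activity switches the reporter in only a small share of the starting population. In that setting, a more readily recombined reporter can uncover descendants that the first one missed. You measured 99% labeling across the endothelium before injury, so a second reporter would have almost no additional cells to mark.

1. Take sections at regular intervals through each ventricle, covering both perivascular and interstitial fibrosis. Code the slides so that the scorer does not know the group.
2. Stain for GFP, PDGFRα, and nuclei. Use an endothelial marker such as ERG, on adjacent sections if channels are short, to identify the vessels.
3. Collect confocal stacks. Thin green endothelial membranes often lie against fibroblasts, so accept a double-positive cell only when both signals surround the same nucleus in individual optical planes.
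4. For each mouse, divide the number of GFP-positive fibroblasts by the total number of fibroblasts scored. Confirm any candidates with a second fibroblast marker.
5. Score the sham hearts in the same way to establish the baseline, and inspect the oil-injected controls for labeling without tamoxifen.
6. Treat each mouse as one replicate. Report the individual values, the number of cells examined, and an upper confidence limit on the labeled fraction.

If that fraction is near zero, write that endothelium present before surgery makes little or no contribution to PDGFRα-positive fibroblasts after four weeks of pressure overload. Put the starting labeling efficiency next to this statement, because it is what gives your negative result its force. Counting cannot rule out extremely rare conversions, but your claim does not require that, and you need no new crosses.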